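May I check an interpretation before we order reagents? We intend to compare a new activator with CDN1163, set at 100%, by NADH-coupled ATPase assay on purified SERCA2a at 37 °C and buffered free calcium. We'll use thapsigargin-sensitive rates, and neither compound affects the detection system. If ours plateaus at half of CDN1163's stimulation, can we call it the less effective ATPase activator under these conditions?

You're grading against another drug, which is unfair whenever that drug boosts the reading by some means besides the shared target. CDN1163 invites that concern in HL-1 caffeine assays. There it delays calcium clearance, possibly through the Na⁺/Ca²⁺ exchanger, taking half-decay from about 3 s to as long as 50 s, so cleaner activators can look poor beside it.

That requires a cytosol being emptied of calcium, and a signal that follows the emptying. Your purified enzyme has neither. Calcium is fixed by the buffer, and you're measuring the pump's own ATP turnover. Keep CDN1163 as your comparator, and if the result comes out that way, draw the conclusion just as you've worded it.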